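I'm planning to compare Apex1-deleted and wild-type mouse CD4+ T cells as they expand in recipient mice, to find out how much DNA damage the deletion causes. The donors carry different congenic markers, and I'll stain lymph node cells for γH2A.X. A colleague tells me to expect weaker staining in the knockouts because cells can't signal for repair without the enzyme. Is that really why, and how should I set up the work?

That explanation is possible, but it isn't settled. Staining might instead mainly track replication, with fewer knockouts cycling and the most damaged already dead.

Healthy proliferating CD4+ cells stain strongly, and in lymph nodes the knockouts can stain less while carrying up to a few thousand abasic sites per million base pairs. Ranking damage by brightness would then give the wrong answer. Not every lab finds the same direction, so establish yours as part of this plan.

1. Label both populations with a division dye and transfer them together, so that every comparison is made within one host.
2. For homeostatic proliferation, give 1 million cells of each genotype to hosts irradiated with 5 Gy. For an antigen response, give 2 million 2D2 cells of each genotype one day before MOG immunization.
3. Measure the lesions directly, which matters most and works under either explanation. On day 5 of homeostatic proliferation or day 4 after immunization, sort by genotype and by 0, 1–2 and more than 2 divisions. Quantify abasic sites with an aldehyde-reactive probe.
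4. In the homeostatic experiment, measure cleaved caspase-3 and annexin V on day 5, when you should expect more apoptosis among knockouts.
5. Stain for γH2A.X on day 9 of homeostatic proliferation, or on days 5 and 7 after immunization, and add an earlier harvest. Include viability and DNA stains, with naive and activated wild-type controls.
6. At each time, compare live cells overall, and then matched for division number and DNA content.

If knockouts are equal or brighter overall, drop the prediction of weaker staining in your system. If they are dimmer only before matching, attribute the gap mainly to cycling. If they remain dimmer afterward, your colleague's idea becomes more plausible. In all three cases, base your estimate of damage on the abasic-site counts.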